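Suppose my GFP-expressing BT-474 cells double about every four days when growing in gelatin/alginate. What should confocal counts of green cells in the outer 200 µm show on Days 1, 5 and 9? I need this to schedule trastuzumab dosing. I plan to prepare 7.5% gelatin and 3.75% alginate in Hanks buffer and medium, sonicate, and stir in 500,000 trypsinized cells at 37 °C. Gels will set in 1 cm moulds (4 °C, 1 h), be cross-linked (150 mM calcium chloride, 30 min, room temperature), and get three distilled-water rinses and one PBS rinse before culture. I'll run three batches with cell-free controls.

Expect counts per imaged volume of roughly **1:2:4 on Days 1, 5 and 9**. For example, 100 green cells would become about 200 and then 400, increasingly in small clusters. A short settling lag would lower the later counts slightly.

Each interval is one doubling time, and the outer 200 µm is close enough to the medium to stay well supplied with oxygen and nutrients.

Preparation damage would change this only if it left very few cells or kept killing them for days. Neither is likely. An hour at 4 °C is well tolerated, and 150 mM calcium chloride is only moderately hypertonic, at roughly 400 mOsm, with exposure limited to 30 minutes. Salt held in the gel cushions quick water rinses. Any acute losses would mostly lower the Day 1 baseline, since ruptured cells lose their GFP, leaving the subsequent fold increase intact.

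Use Day 1 as each batch's baseline, start trastuzumab on Day 5, and compare with vehicle on Day 9, when controls should have doubled again.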